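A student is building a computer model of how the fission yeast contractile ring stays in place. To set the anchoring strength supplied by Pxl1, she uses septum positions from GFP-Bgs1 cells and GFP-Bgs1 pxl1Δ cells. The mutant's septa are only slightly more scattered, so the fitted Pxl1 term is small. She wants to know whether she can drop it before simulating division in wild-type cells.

**Can she drop the term?**

No. GFP-Bgs1 partly suppresses ring sliding and septation defects in pxl1Δ, so her fit probably underestimates Pxl1's contribution.

**Why doesn't the shared tag cancel out?**

Control septa are already centered. Only the mutant has room to improve, which narrows the gap.

**What should she fit instead?**

She should stain both genotypes, with and without the tag, using Calcofluor White, and fit septum offsets from the untagged pair. A smaller mutant-minus-control difference in the tagged pair shows how much the fusion concealed.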